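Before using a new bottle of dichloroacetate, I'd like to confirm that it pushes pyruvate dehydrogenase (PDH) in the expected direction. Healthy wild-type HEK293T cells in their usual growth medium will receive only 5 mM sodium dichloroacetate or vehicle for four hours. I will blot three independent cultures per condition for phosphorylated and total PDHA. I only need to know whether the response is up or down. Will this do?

A phospho-PDHA blot reports one brake on PDH, so it gives the direction of the activity change when that brake is what you alter. It can mislead under oxidative stress. Peroxide, for example, inhibits PDH in HEK293T cells through DLAT cysteine oxidation even as the phosphate comes off. That result is not uniform among labs, and anyone applying such stress should check it with a paired activity assay.

Your cells are unstressed and receive only dichloroacetate, which inhibits the kinases that put the phosphate on. You are acting on exactly what the antibody detects, so the usual interpretation applies.

Seed both groups at equal density and treat them as planned. Harvest quickly on ice into lysis buffer containing phosphatase inhibitors. Load equal protein, avoid saturated exposures, and divide each phosphorylated signal by its total PDHA signal. Then compare treated and vehicle ratios across your three cultures.

Go ahead with the blot alone. If the ratio is consistently lower with dichloroacetate, conclude that PDH has shifted toward activation and start using the bottle.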